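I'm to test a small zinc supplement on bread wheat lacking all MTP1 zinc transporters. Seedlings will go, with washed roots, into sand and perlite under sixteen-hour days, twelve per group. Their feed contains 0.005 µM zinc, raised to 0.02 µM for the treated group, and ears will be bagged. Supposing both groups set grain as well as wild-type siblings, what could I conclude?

A supplement that changes nothing makes me wonder whether the controls got it too. An ample background supply can use up the response before the experimenter adds anything. That happens to these knockouts in plain compost, where zinc can sterilise both sexes and extra zinc has no grain left to remove. Even soil with half as much prevents selfed seed.

But such masking needs a reservoir, and mine is missing. No compost travels with the roots, and sand and perlite with 0.005 µM zinc is the very regime that restores fertility. My controls would have a full harvest to lose.

So I'll run it as written, compare grains per ear with a confidence interval, and conclude that 0.02 µM causes no detectable loss of fertility under these conditions.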